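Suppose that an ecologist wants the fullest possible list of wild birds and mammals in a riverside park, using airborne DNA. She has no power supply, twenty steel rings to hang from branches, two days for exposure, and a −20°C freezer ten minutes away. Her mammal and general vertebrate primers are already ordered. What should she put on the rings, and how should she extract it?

Decay in transit is the familiar fear, but the nearby freezer disposes of it. The harder matter is that one material must both gather particles outdoors and surrender their DNA indoors. Choosing for the first task alone can backfire, since whatever makes a surface tacky may also disrupt purification or amplification.

Pollen trapping would steer her towards grease or glue. Yet paraffin gauze would leave her list needlessly short, and adhesive plate seals give multiple off-target bands that changing kits does not cure. Chemical interference is a plausible but untested explanation.

She should choose collector and kit as a pair, starting with dry sterile cotton gauze and DNeasy Blood & Tissue. This gives about twice the taxa of the best paraffin method, an edge mostly lost with other kits. The evidence is limited, and does not separate material from size or mount. She should expose 7.5 cm squares to both falling and windblown particles, then freeze them. Each is lysed whole for one hour without bead beating and eluted twice with 50 µL, with a five-minute incubation before the first spin.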